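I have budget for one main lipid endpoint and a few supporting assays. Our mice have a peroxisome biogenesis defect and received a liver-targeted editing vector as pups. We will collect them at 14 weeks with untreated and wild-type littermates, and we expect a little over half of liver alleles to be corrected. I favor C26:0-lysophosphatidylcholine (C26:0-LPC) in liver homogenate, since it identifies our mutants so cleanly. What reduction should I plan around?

Plan around no reduction, and choose total hepatic C26:0 as your main endpoint instead. C26:0-LPC can remain at untreated levels inside a liver that has otherwise recovered.

The two assays share a fatty acid but sample different pools. Hydrolysis for the total assay gathers chains from all lipid classes, and that sum should approach wild type. LPC is a small fraction with its own synthesis, remodeling and clearance, and it may also arrive from uncorrected tissues. The reason it persists is unsettled.

Divide each liver so that total fatty acids, C27 bile acid intermediates and any LPC measurement come from the same animal. Expect the intermediates and the diet-derived phytanic and pristanic acids to normalize. Wherever controls differ, report (untreated − treated) / (untreated − wild type) with a confidence interval.

Suspect poor correction if editing, the peroxisomal membrane protein ABCD3, histology and the responsive lipids also disappoint. The evidence comes from one mouse model over about four months, so add a later collection if you need to know whether LPC eventually falls.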